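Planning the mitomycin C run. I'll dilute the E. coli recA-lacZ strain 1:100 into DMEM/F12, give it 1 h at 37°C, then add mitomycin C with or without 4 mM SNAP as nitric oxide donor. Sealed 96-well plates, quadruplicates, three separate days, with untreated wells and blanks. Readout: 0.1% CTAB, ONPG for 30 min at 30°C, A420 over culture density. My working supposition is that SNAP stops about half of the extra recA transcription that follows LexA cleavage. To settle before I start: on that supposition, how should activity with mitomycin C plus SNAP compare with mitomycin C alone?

The readout is an enzyme made and assayed with 4 mM SNAP present, so could SNAP lower it without touching recA? β-galactosidase has no haem, iron-sulfur centre or catalytic cysteine, making it a poor nitric oxide target. Dividing by density allows for slower growth, and any remaining drag on protein synthesis would deepen the drop without reversing it. That bears on proving specificity later, but leaves the predicted direction intact.

Activity should be lower with SNAP, roughly midway between untreated and mitomycin C alone. Basal expression remains, so the total should fall by somewhat less than half. For example, a fivefold induction would become about threefold.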